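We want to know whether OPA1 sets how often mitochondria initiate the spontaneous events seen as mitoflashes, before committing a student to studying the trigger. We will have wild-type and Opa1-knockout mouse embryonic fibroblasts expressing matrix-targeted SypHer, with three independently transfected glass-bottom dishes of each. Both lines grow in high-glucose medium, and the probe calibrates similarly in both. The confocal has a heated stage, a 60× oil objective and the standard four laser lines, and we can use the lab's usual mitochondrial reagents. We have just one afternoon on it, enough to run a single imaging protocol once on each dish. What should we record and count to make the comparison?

SypHer reports matrix pH, and similar calibration means that a given alkalinization should look alike in both lines. High glucose should help sustain the knockouts through glycolysis, and three dishes each can reveal a large difference. The obvious protocol would be to count SypHer flashes.

But you are asking how often events begin, and the flash is a downstream response. The membrane potential drops, the respiratory chain pumps harder, and the matrix turns alkaline. Counting flashes stands in for counting initiations only when mitochondria can mount that response. Losing OPA1 disrupts cristae and impairs respiration, so knockouts might depolarize just as often while producing few visible flashes, though results on this differ between labs. Calibration cannot exclude this, because it tests only the probe. You could end up sending a student after a trigger that never changed.

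The depolarization is closer to initiation, and TMRM can report it alongside SypHer. Knockouts may have a lower resting potential, but glycolytic ATP should help maintain enough for a sudden loss of dye to show. Fragmentation matters too, since one event can spread across a fused network but stay within a tiny knockout mitochondrion. Flashing area and events per organelle would therefore both mislead.

I would load every dish with low, non-quenching TMRM and record it with SypHer, using the 561 and 488 lines at low power, at about one frame per second for equal periods, alternating genotypes. Count abrupt, reversible depolarizations per unit mitochondrial area per minute, scoring each synchronous connected region once, and compare dish averages. Then note what fraction carry a flash. Preserved depolarizations with fewer flashes would point to OPA1 shaping the pH response, while fewer depolarizations would support a role in initiation. Require the mitochondrion to remain visible in SypHer to exclude focal drift, and finish each dish with FCCP to confirm that a drop was detectable. I am confident this is the right comparison, though a small difference will remain unresolved.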